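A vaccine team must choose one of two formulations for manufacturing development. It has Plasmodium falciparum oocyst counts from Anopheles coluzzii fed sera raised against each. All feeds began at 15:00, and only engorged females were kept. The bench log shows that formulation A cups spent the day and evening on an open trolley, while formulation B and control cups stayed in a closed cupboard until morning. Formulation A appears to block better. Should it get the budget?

**1. Does the ranking justify funding A?**

It does not yet. Darkness around an infectious meal increases both the fraction infected and the oocyst burden. The cupboard probably raised infection in B and the controls, inflating A's apparent efficacy, which is 100 × (1 − treated/control).

**2. Can matched timing, engorgement or statistical adjustment rescue it?**

They cannot. The lighting effect occurs at the same feeding hour and without detectable differences in meal size. Since A alone was lit, a model cannot separate formulation from light. There is no dependable correction factor either, as the evidence comes from one laboratory's colony and strain.

**3. What should happen before the money is committed?**

Retest A, B and controls together over several feeds. Give every cup three hours of darkness beforehand, foil while feeding, and about 18 hours in an opaque container, followed by the usual 12:12 cycle. Extra lit controls will show how much light matters locally. Rank the formulations on prevalence and intensity, looking for dark controls with at least 50% prevalence and five oocysts per midgut.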